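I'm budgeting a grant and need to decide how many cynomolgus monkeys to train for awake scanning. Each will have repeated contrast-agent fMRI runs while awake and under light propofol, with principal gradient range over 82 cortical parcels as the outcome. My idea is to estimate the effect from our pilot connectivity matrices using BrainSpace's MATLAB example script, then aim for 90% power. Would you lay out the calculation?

Settle the embedding before the head count, because the effect you are budgeting for belongs to a particular pipeline. With macaque parcellations like yours, the defaults do not detect narrowing under light propofol, while a cosine kernel or a density of 50% or 90% does. Cosine's additional detections appear with contrast agent as well as BOLD.

1. Write down your intended primary analysis now. I will assume the defaults: normalized angle, 10% of connections kept, and alpha 0.5.

2. Process every pilot matrix that way, then with cosine at 10%, and with normalized angle at 50% and 90%. Leave alpha alone, since 0.1 and 0.9 lead to the same conclusions.

3. Take the principal gradient's maximum minus minimum for each run. For each setting, average the animals' awake-minus-propofol differences and divide by the pooled standard deviation of runs within animal and state. This puts the settings on a common scale.

4. Inspect head motion and look for graphs that are split or barely held together. Repeat the comparison without those runs. Better sensitivity is the likeliest reason for the added detections, but noise could also tip a borderline test, which would be a poor basis for a smaller colony.

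5. Prespecify an alternative for the new study if it gives consistently larger effects of the same sign in the clean runs. Failing that, retain the defaults, claim no sensitivity gain, and call any disagreement pipeline-dependent.

6. For the chosen setting, run a paired power calculation using the mean difference and the standard deviation of differences across animals. The run-to-run figure from step 3 omits variation in how individual monkeys respond. Repeat with a smaller effect, since picking the best pilot result tends to flatter it.

Put all four variants in the proposal, and request the number given by that more conservative calculation.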